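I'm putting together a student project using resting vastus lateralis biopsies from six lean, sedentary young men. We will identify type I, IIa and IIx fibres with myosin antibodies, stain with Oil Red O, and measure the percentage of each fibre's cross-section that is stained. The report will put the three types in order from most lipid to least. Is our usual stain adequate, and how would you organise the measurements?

Yes, it is adequate. Oil Red O becomes a concern when you ask where lipid sits inside a fibre, because it shifts the apparent distribution towards the edge compared with BODIPY 493/503 and may miss central depletion. You are only ordering fibre types by whole-fibre content, and both dyes give the same order in this muscle, although their absolute values differ.

Keep thresholds uniform, calculate 100 × stained area / fibre area, and average each type within each man before comparing types. Go ahead with Oil Red O.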